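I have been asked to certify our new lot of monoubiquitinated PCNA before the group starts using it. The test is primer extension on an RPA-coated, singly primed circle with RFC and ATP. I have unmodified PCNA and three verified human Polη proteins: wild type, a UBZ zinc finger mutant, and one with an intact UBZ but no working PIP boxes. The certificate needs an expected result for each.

I should certify the lot on extra stimulation of wild type, and list inhibition as the correct result for the PIP-less protein. That protein looks like the ideal ubiquitin reporter, since only its UBZ is left. But the UBZ cannot stimulate without at least one PIP box, and clamp loading seems to obstruct the primer end. If I demanded even partial rescue, I would throw away good clamp.

For each enzyme, I will calculate the fraction of primers past a fixed length and divide by its own value without PCNA. Wild type should exceed one with PCNA and rise further with the new lot. The UBZ mutant should exceed one but gain nothing from ubiquitin. The PIP-less protein should fall below one with both clamps, so I need a clear, unsaturated basal signal.

Could that drop come from something inhibitory in the stock? I will repeat without RFC, where an effect that depends on loading should disappear. These expectations rest on sparse, qualitative evidence, so replicates with a trusted lot must supply my numerical limits.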